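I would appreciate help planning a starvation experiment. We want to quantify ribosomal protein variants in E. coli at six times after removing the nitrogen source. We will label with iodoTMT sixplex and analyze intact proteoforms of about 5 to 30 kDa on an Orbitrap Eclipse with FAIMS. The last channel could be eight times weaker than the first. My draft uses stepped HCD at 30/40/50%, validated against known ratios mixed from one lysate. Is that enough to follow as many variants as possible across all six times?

Change the fragmentation before you start. In a pool like yours, the stepped scan returns six reporters for only about a quarter of cysteine-containing identifications. The most plausible explanation is that energies chosen for backbone sequencing cleave the reporters off inefficiently. Your validation would miss the loss, because the proteoforms that keep all their reporters give ratios close to the mixing values.

First, check your ribosomal sequences for cysteine. Variants without it receive no iodoTMT, and you will need another way to measure them.

Second, build a method that fragments each precursor twice. Use CID at 25% normalized collision energy to identify the variant and HCD at 80% to measure the reporters. This is the step that matters most. Expect roughly twice as many quantified proteoforms overall and about 30% fewer identifications, with the same sample preparation.

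Third, fix your counting rule. A variant is quantified only when it has cysteine and a reporter at every one of the six times.

Fourth, mix your test pool to the eightfold spread you anticipate and inject it under both methods. Record the number quantified, then divide it by the number of cysteine-containing identifications. Compare both figures between methods. If they are low in both runs, look at the late starvation channels, the amount loaded and the labeling efficiency.

Fifth, plan around partial coverage. With two scans, about 60% of cysteine-containing identifications is a reasonable working estimate, and it is not an upper limit. Across small E. coli proteoforms, that comes to a quarter to a third of everything identified. Tagged variants that still drop out might have channels too faint to detect, or might release reporters poorly even at 80%.

Keep your draft only if it quantifies as many proteoforms in that test. Otherwise, run the starvation series with 25% CID plus 80% HCD.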